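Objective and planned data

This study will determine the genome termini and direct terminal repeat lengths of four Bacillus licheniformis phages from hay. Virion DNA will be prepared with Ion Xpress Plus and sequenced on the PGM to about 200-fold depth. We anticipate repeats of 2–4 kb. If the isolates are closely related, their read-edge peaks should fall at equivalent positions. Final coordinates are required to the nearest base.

Read-derived termini will be treated as approximate. In these libraries, long-repeat Bacillus phages can give a dominant peak about 75 bp inside the true end, which understates the repeat. Neither agreement among isolates nor a matching coverage step will therefore count as confirmation.

After verifying that reads bridge the contig ends, we will select as candidates the strongest 5′ and 3′ read edges bounding the doubled coverage. Both ends of every phage will then undergo run-off Sanger sequencing from virion DNA, with outward-facing primers located inside the repeat, 150–250 bp from each candidate.

Each trace will be inspected for an approximate halving of signal and an untemplated A. The base preceding that A will be recorded as the terminus. Traces lacking both features will prompt further primer walking, and any end still unplaced will be reported as unresolved.

Interim reports will give repeat lengths as likely minimums, stating that either end could extend roughly 75 bp further. Final coordinates and lengths will be calculated solely from pairs of Sanger-confirmed ends.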